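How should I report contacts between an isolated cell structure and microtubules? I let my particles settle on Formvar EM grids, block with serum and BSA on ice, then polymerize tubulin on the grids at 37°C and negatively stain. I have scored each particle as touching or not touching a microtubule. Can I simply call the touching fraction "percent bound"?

That figure could credit your particles with microtubules that the film is holding. Cold-blocked Formvar can remain adhesive at 37°C, and a microtubule stuck beside a particle looks like one bound to it. There is no established correction factor, so treat your percentage as possibly inflated and rerun the assay.

This time, follow the cold blocks with a cold tubulin-buffer rinse and **another block in 10% goat serum for 15 minutes at 37°C**. Put protease inhibitors (1:100) in both serum solutions, and rinse briefly before adding tubulin. Warm buffer alone is no substitute. If heat uncovers sticky sites, which is the suspected but unproven cause, you need protein present to occupy them.

The evidence comes from one assay system, so test your own grids without particles. Unblocked film should show that the tubulin polymerizes, cold-blocked film reveals your old background, and film blocked cold and warm should be almost empty. Extend the warm step if it isn't.

Then report "percent in contact" beside the value for size-matched latex beads blocked the same way, because some chance contact always remains.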